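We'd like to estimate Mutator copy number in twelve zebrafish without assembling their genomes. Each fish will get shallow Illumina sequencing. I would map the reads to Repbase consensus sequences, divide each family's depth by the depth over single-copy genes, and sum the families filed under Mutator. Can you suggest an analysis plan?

Validate the families before summing. Mapped reads inherit the reference's label, and Repbase's supposedly autonomous zebrafish Mutator entries fail to match Mutator transposases, so even accurate depths could yield thousands of unsupported copies.

Translate every consensus in six frames and compare it with trusted Mutator, hAT, P and other transposases. Withhold your candidates and your intact and decayed Mutator controls from the references. Sum only families whose catalytic DDE domain best matches Mutator, or which clearly link to a validated family. Reassign clear matches elsewhere and show the remainder as unconfirmed. If none qualifies, report "none confirmed".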